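Getting DNA into a diatom is a job that biologists often hand to bacteria. The transfer yields more colonies if the algae have previously grown with a little rich broth, even when equal numbers are used. The nutrients possibly alter their physiology.

Microbiologists meet a similar surprise with Acinetobacter baumannii. Cells from an unshaken flask coat glass much more heavily than the same density of shaken cells, probably because signals between them have built up. In each case, yesterday's housing shows in today's result.

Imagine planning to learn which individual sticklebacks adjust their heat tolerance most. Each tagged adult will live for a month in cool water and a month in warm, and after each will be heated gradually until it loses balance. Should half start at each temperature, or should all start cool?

Splitting the order sounds fairer, but the first aquarium is this experiment's growth plate or flask. In killifish, warm living and testing leave heat tolerance about 1°C higher even after a month of cold, while earlier cold has no detectable effect on warm results. If sticklebacks behave similarly, which is only a suspicion, those starting warm would look less adaptable than they are.

Averaging both orders merely halves an error that runs one way. Start all the study fish cool, and keep some others at constant temperature to track time and retesting. To check the suspicion, send spare fish through both orders and compare them at each temperature separately. Lingering warmth should appear as a gap in the cool readings alone.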